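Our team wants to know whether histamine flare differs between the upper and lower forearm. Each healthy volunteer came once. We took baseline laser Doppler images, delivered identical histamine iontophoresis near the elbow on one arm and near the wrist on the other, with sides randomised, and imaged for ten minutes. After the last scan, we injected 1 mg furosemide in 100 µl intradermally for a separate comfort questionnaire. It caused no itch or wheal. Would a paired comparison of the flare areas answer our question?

Yes, a paired comparison suits these data. An intradermal injection complicates imaging when it comes before or during the scans. In that case, saline alone can produce around 3 cm² of flare, and your furosemide dose about twice as much, even with no itch or wheal. You injected after the final image, so it cannot have contributed to any area you measured.

Proceed in the ordinary way.

1. Give each site its own threshold, equal to the mean of its baseline pixels plus two standard deviations.
2. In each image, count the adjoining pixels above threshold around the histamine site and convert the count to square centimetres.
3. Choose one summary before looking at the differences, such as area at ten minutes.
4. Subtract the wrist value from the elbow value for each volunteer. Report the mean difference and confidence interval, using a paired t test if the differences are reasonably normal.

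You need no additional control sites. Should a future protocol put the injection first, measure its flare against saline yourself, since results elsewhere have been mixed.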